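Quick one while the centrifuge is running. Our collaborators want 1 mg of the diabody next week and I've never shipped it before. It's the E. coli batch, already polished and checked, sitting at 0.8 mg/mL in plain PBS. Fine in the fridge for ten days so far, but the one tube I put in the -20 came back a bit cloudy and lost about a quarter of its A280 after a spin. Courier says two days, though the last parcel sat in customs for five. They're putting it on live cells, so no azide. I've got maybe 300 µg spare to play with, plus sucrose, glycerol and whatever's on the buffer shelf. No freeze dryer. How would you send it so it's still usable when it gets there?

Send it as a liquid at 2 to 8 °C in its current PBS, since it tolerates the fridge and freezing has already cost you protein.

Pass it through a small, low-binding 0.22 µm filter into a sterile screw-cap tube, recheck the A280, and include a little extra if you can. Use an insulated shipper rated for five days or more, with refrigerated gel packs, keeping anything frozen away from the tube. Ship on Monday with the customs paperwork agreed beforehand.

Meanwhile, hold 50 µg at room temperature for five days, then spin and measure it to mimic a delay. If it suffers, use a refrigerated courier, or test snap-freezing 50 µg in 8% sucrose for shipping on dry ice.

Ask them to refrigerate it on arrival, then spin and remeasure before use.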